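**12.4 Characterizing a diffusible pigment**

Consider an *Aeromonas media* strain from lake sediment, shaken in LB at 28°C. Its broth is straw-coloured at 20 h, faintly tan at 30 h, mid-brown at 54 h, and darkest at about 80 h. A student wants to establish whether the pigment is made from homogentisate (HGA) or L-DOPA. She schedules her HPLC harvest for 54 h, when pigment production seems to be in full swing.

The planned harvest falls a full day after the first tan colour, and by then there may be no HGA left to detect. Colour lags behind the precursor, probably because HGA is rapidly oxidized and the products continue to polymerize. Most of the signal can be lost within about half a day of onset, long before darkening ends. The student could then find only L-DOPA and misassign the pigment, although that compound also occurs in colourless *Aeromonas* cultures.

She should harvest when browning first becomes visible, here at about 30 h, and let the flask overrule the clock. Absorbance of filtered supernatant at 400 nm helps to locate this point. Harvesting much earlier also fails, because little HGA has accumulated. Where several samples are possible, a series at 18, 24, 30, 36 and 42 h brackets the onset. This is worthwhile because the timing rests largely on one high-yielding strain with defective HGA breakdown, and the exact peak is unresolved.

Cells are removed at 16,000 × g for 10 min. The supernatant receives 100 µL of glacial acetic acid per mL, is centrifuged again, and is frozen at −20°C. For analysis, it is diluted threefold in 10 mM acetic acid and filtered through a 0.45 µm membrane. A 20 µL portion is applied to a C18 column (4.6 × 250 mm, 5 µm) and eluted at 1 mL/min with nine parts 10 mM acetic acid to one part methanol. HGA is detected at 290 nm, near 8.7 min, and L-DOPA at 260–280 nm. Both assignments are checked by adding authentic standards.

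An unpigmented relative helps to connect the precursor with the pigment. The strongest evidence is loss of both HGA and colour on deleting *hppD*, followed by their return on complementation. A negative result from already brown broth calls for an earlier sample.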